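The biosensor Nb37 is meant to report when a receptor engages the signalling protein Gs. It also responds to activation of the related Gq/11 proteins. For receptors that engage both, these inflate the signal, especially early at the cell surface, and a Gq/11 inhibitor removes the excess. In the right subset of measurements, a probe's overlooked second source can carry extra weight.

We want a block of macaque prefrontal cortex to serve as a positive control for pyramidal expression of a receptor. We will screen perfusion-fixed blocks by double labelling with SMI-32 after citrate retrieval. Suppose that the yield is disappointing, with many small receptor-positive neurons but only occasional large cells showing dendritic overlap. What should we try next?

It is tempting to amplify the signal or hunt for a richer block. But SMI-32, like the sensor, has a second source: large multipolar neurons, probably interneurons. Selecting receptor-positive cells could concentrate them, much as looking early at the cell surface can favour Gq/11. The best-looking block might then become a standard for pyramidal expression while containing none.

No inhibitor can subtract these cells, so the next job is to identify them, without assuming that they are even putatively pyramidal. Follow their dendrites in confocal stacks, distinguishing a pyramidal soma with one dominant, pia-directed trunk from a cell with several comparable branches. Then stain neighbouring sections with the same receptor antibody and protocol, alongside the independent principal-cell marker neurogranin. Accept the block only if the shape is pyramidal and the overlap reappears.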